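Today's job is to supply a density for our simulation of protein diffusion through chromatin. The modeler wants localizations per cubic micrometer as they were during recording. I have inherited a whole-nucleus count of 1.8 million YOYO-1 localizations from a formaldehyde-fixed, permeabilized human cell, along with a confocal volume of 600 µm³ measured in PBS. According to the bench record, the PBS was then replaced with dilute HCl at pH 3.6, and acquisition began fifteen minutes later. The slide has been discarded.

The volume was measured before a sudden acid exchange, and the count was collected after it. Fixed nuclei treated that way lose around 40% of their volume within ten minutes, even with almost no salt present. My two numbers therefore describe different sizes of nucleus.

Without a second stack, my best estimate is N/(0.6 × V). The imaged volume becomes 360 µm³, giving about 5,000 localizations per µm³. Simple division would give 3,000, so the correction is about 1.7-fold. I will send both values with their volumes labeled. The factor is provisional because it comes from a small sample of one cell line. Uniform contraction would shorten lengths about 16%, but stretching the coordinates cannot be trusted to recover fine structure.

For a map worth simulating, I need a new specimen acidified slowly, which should also improve background, bleaching and localization yield.

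1. I will pulse cells with EdU for about 12 minutes, fix and permeabilize them, attach a spectrally distinct dye and digest the RNA.
2. I will apply about 12 nM YOYO-1 for 45–60 minutes, rinse and collect baseline confocal stacks.
3. I will mix glucose oxidase at 0.5 mg/ml, catalase at 40 µg/ml and 10% glucose in PBS and seal it onto the cells immediately, before it turns acidic.
4. I will leave the enzyme three to five hours to bring the pH toward 3.7, checking a companion sample.
5. I will acquire with 1–2 kW/cm² near 490 nm once brightness is about 20% of the original and flashes are separate.
6. I will remeasure those nuclei for volume, focus number and neighbor spacing, remembering that missing about 10% of foci inflates spacing.

The new density will use the volume measured after acidification, with no 0.6 factor. I will tell the modeler that preservation below confocal resolution remains unverified.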